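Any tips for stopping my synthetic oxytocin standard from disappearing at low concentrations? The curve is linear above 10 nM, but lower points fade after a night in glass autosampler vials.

Your oxytocin is most likely sticking to the glass, which hurts low concentrations most.

1. Switch to low-binding polypropylene vials, and use low-binding tubes and tips for dilutions.
2. Try 10 to 20% acetonitrile with 0.1% formic acid as diluent, checking that peak shape holds.
3. If losses persist, add a carrier, such as 0.1% BSA if your method tolerates it, or use extracted blank matrix.
4. Prepare low standards daily from frozen, concentrated aliquots. For LC-MS, add labelled oxytocin early to correct remaining losses.

To confirm, inject 1 nM from glass and polypropylene, fresh and after a night at 4 °C. Loss mainly in glass points to adsorption. If both fade despite carrier, suspect degradation and keep the diluent near pH 4.5.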